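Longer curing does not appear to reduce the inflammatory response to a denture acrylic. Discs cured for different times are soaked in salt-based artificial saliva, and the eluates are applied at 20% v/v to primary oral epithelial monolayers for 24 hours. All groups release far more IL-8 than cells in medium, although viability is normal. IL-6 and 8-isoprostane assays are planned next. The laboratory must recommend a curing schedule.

The soaking fluid may be hiding differences between the discs. Protein-free saliva at 5–20% can raise IL-8 in these cells by up to about 15-fold without affecting viability. A comparison with medium charges all of that to the acrylic. Qualify the fluid first, giving most attention to steps 2 and 4.

1. Consider full-thickness oral tissue with complete saliva, which contains mucin and enzymes. It is more physiological and tends to show no consistent IL-8 rise, though IL-6 can fall and undiluted complete saliva can nearly double 8-isoprostane. In monolayers, complete saliva also raises IL-8.
2. Titrate disc-free saliva against all three endpoints. Use 1, 2.5, 5, 10 and 20% against medium for monolayers. For tissues, apply 20–100% apically against buffer, and include air-exposed tissues because liquid itself alters responses.
3. Assay pilot supernatants neat, 1:5 and 1:25. Set ELISA dilutions for each condition, leaving room for at least 15-fold more IL-8 in monolayer blanks.
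4. Calculate vehicle effect = blank ÷ medium or buffer control. Select the highest percentage within a tolerance preset from control variability. If none qualifies, change the model or soak the discs in culture medium.
5. If you add more acrylic to offset a lower percentage, measure what leaches out. Recovery may not keep pace with loading and can vary by recipe.
6. Keep total saliva equal across doses and curing groups. Calculate material effect = eluate ÷ matched blank, and report absolute concentrations and the vehicle effect with it.
7. Confirm that a known inflammatory stimulus still gives a clear response in that vehicle, and repeat with other donors.

These magnitudes rest on little evidence, and each medium and exposure time needs its own pilot. The tissues' sensitivity to products also needs checking. Adjusting calcium or osmolality is an unproven remedy because the cause of the saliva response is unknown.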